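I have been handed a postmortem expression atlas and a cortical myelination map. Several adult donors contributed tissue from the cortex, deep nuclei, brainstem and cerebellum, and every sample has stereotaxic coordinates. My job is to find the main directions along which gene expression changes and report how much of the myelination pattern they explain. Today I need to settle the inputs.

My instinct is to filter to cortex, but its expression is fairly uniform, and contrasts between structures can reveal axes running through it. So I will keep everything, correcting donor effects across structures together. I will fit partial least squares predicting standardized (|x|, y, z) from centered expression, expecting about three components. Only then will I select cortical scores, interpolate them onto the surface, and regress myelination on them by parcel. This may explain myelination better, but the evidence rests on one atlas, so I will also fit cortex alone and bootstrap the R² difference.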